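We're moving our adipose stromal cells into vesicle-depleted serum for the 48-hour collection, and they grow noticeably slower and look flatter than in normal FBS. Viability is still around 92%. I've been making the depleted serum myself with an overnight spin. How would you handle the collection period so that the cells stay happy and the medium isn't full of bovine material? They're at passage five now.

I'd expand the cells in normal FBS and switch only for the collection, using serum-free medium if they tolerate it. Slower growth and some flattening are common in depleted serum, because the spin also removes lipoproteins and other growth-supporting material. At 92% viability, nothing looks badly wrong, and they don't need to divide much during collection.

Grow them to 70 to 80% confluence, rinse two or three times with warm PBS, and give them an hour or two in basal medium. Discard that, then add about 15 to 20 mL per T175 of basal medium with glutamine and insulin-transferrin-selenium. Avoid platelet lysate, which brings its own vesicles.

First, run a small comparison of serum-free medium, 2% depleted serum and your current recipe at 24 and 48 hours. Record cell number, viability and particles per cell, and take the lowest serum level that holds viability above about 90% without detachment. If they struggle on the second day, collect for 24 hours. If they need serum, stay at 2%, or try a defined MSC medium after checking its particle background.

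For any serum you keep, dilute it to 20% or less in medium before spinning at 100,000 to 120,000 g for 18 hours, since neat serum depletes poorly. Take the upper 80% without disturbing the loose bottom layer, then filter at 0.22 µm. Some bovine material always remains, so process an equal volume of cell-free medium as a blank for your particle counts and downstream assays. Clear the harvest at 300 g and then 2,000 g before freezing.

Passage five is reasonable, but flattening can also mean early senescence. Return one flask to normal FBS, where growth should pick up within a few days. If the cells stay large and slow, stain for senescence-associated beta-galactosidase and thaw an earlier vial. Either way, keep collections within a narrow window, such as passages three to five.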